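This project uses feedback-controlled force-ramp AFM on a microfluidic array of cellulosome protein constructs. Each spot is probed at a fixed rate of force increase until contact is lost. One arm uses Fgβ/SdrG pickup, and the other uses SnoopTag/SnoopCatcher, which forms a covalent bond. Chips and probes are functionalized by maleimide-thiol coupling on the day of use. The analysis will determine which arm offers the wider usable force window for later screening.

**Expectation.** We anticipate that the covalent arm may have the narrower window. Shared coupling chemistry does not guarantee equal anchor strength. Repeated reversible loading probably reinforces maleimide adducts through ring-opening hydrolysis, whereas a covalent tether fails during its first ramp, generally before that conversion.

**Anchor history.** For every event, we will record any hydrolysis treatment at each end and the number of earlier loaded contacts made by that probe. We will not interpret a difference between arms as a difference in handle strength alone.

**Primary outcome.** We will retain single tethers with the correct unfolding fingerprint and report median and 95th-percentile detachment forces at the same achieved ramp rate. Maxima will not be ranked, because they depend on event counts.

**Mechanistic control.** Support for the explanation is indirect, so the covalent construct will also be measured after mild alkaline treatment of both chip and probe, with folding verified. An increase will implicate ring-closed anchors. A null result will prompt checks for incomplete conversion or another fragile link.

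**Decision.** Screening will use the reversible handle unless a validated covalent preparation matches its window.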